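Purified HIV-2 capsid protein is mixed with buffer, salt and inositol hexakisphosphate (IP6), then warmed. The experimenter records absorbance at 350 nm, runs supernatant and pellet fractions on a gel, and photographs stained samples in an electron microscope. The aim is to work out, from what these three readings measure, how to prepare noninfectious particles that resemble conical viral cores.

Free subunits scatter little light and stay in the supernatant. Turbidity and pellets therefore appear only when the solution lets subunits associate.

If ionic strength were sufficient, adding NaCl would eventually produce both signals. For HIV-2, however, even 3 M fails with IP6 present, while either sodium or potassium glutamate works within minutes at 1 M. Sodium is compatible with assembly, so the deciding variable must be the anion.

Next, spheres, cones and aggregates all scatter and sediment, so only microscopy can guide the choice of shape. Acid speeds assembly, but the pH 6 used for HIV-1 cones gives mainly HIV-2 spheres. Neutral pH gives cones and tubes, and IP6 encourages closure.

The recipe follows from these constraints. Adding protein last, bring the mixture to 1 M potassium glutamate, 50 mM HEPES at pH 7.0, 1 mM IP6 and 200 µM protein. Incubate for an hour at 37 °C, sample for microscopy, then spin at 16,000 × g for ten minutes.

The mechanism is unknown and laboratories disagree, so verify the premise with a parallel chloride reaction.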